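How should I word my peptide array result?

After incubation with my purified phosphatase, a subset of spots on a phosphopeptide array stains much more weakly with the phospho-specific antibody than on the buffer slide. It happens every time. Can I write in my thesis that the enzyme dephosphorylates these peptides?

A phosphate hidden under bound enzyme can look the same to an antibody as one that has been removed, however often you repeat the experiment. So far, you can write "candidate substrates with reduced staining".

To go further, test whether an equal amount of inactive mutant also weakens those spots. If it does, investigate, because it may be trapping real substrates. Probe with an anti-enzyme antibody for leftover protein. Above all, show by HPLC that soluble hits yield dephosphorylated product over time, using a known substrate and a random non-hit as positive and negative controls.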